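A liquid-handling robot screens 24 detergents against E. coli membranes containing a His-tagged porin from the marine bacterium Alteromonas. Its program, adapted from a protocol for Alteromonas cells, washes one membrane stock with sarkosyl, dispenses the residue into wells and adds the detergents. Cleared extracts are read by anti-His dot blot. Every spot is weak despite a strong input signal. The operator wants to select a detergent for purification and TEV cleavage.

Follow the porin through the program. Let T be the input per well, r the fraction retained after sarkosyl, and E(d, treated) the fraction of that residue dissolved by detergent d. Within the blot's linear range:

Screen signal ∝ T × r × E(d, treated).

For total membranes extracted directly:

Direct signal ∝ T × E(d, untreated).

The two efficiencies need not match, because sarkosyl can leave a recombinant porin insoluble despite working in its native host. Every existing well measures only the treated efficiency. Adding detergents therefore cannot reveal the untreated one or establish misfolding.

Dividing the expressions gives the required measurement:

E(d, treated) / E(d, untreated) = screen signal / (r × direct signal).

So split the stock before sarkosyl and run paired wells, including 1% SB3-14 and 5% Elugent. Blot equivalent amounts of washes, extracts and pellets to estimate r and locate the remainder. A ratio well below one favours direct extraction. How often this happens is unknown, and good recovery after sarkosyl justifies keeping it.

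Finally, usable yield also depends on the fraction cleaved. Test TEV in each candidate, since SB3-14 can inactivate it.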